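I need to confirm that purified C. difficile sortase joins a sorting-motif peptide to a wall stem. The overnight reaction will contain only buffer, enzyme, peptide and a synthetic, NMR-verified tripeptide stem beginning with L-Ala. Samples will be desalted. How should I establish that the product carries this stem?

Buffer could suppress ionization, but desalting covers that.

Mass matching is tempting, though it would hang an identity on one value, and isomers pass for each other that way. Anchors freed from whole cells by CD27L can lack L-Ala yet retain a final D-Ala, exactly mimicking the tripeptide.

That impostor requires a longer stem and something to trim it. My tube has no fourth-position alanine, no lysin and no cellular hydrolases, and its only stem has a known order.

Ordinary LC-MS will do. I'll calculate the peptide ending at the motif threonine, add 372.164 Da, and look for that product beside a no-enzyme control. I'll draw its stem with L-Ala first.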